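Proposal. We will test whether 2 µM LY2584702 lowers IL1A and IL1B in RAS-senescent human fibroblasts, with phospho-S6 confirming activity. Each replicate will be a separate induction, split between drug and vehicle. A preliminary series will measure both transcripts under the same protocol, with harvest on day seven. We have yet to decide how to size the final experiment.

Review. Pseudoreplication is no concern, since each pair comes from its own induction. Sizing will mean importing an effect from other data, which misleads when those data describe a different intervention or a stand-in readout. In this model, knockdown would promise too much: losing either S6 kinase lowers cytokines while hardly affecting phospho-S6, yet the drug suppresses phospho-S6 and reduces these transcripts only slightly.

Your preliminary series, however, measures the intended transcripts with the intended compound, dose and cells. Any weakness of the drug will already be in the estimate. Take the mean paired ΔCt difference, δ, and its standard deviation, s, and use the ordinary calculation of about 9.5(s/δ)² + 3 pairs, for 80% power at two-sided α = 0.025 per gene.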